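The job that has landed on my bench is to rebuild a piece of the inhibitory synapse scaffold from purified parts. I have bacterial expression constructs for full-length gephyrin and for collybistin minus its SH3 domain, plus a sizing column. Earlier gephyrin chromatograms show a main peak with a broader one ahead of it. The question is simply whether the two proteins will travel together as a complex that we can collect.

My most important decision comes before any mixing, when I choose which gephyrin to keep. Habit says to take the trimers and bin the early peak. But trimers in plain buffer would give me two free proteins, despite the SH3 deletion. Their E domains are probably held back from dimerizing, and any weak complex can separate on the column. I need higher oligomers or brain lipids, preferably together.

So I will make two pools, one at roughly 1.2 MDa and one at the trimer position, an apparent 315 kDa. For lipid, I will take up dried Folch fraction I in buffer containing 1% dodecyl maltoside (DDM). Each pool gets collybistin with or without lipid, everything at about 17 µM. After 30 minutes on ice and a spin, the four samples go over Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl, plus 0.01% DDM wherever micelles are present.

I will record void heights and work out how each protein's band intensity divides among the void and the two free-protein regions. I expect nothing from plain trimers, similar yields from lipid-treated trimers and plain oligomers, and most from lipid-treated oligomers. The product should appear larger than 5 MDa, though that gives me neither real mass nor stoichiometry.

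Lipids move collybistin by themselves, so each protein needs its own run with micelles. Neither DDM nor POPC alone should boost assembly. Isolated E domain and dimerization-deficient gephyrin should stay negative with lipid. Molybdenum cofactor synthesis by the early pool would reassure me that it is folded.

If we later want defined lipids, I will give oligomers about 17 µM PI(3,4,5)P3, at 10 mol% in POPC, and expect two to three times the POPC signal. PI(3)P is tempting but should add nothing, and trimer rescue is established only for brain extract.

Support for all this is limited, so I will confirm it with another batch. I will avoid Ser325 phosphomimetics, which block assembly, and retest everything if we switch to eukaryotic gephyrin or SH3-containing collybistin.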